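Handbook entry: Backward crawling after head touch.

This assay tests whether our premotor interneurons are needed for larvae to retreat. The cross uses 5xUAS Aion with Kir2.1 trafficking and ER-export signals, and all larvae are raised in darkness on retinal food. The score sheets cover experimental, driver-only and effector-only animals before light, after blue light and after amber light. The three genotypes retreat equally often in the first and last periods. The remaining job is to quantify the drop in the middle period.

Most people would begin by comparing retreat frequency before and after blue light, and that is correct here. The comparison misleads when opsin expression has already depressed the behavior, as trafficking-enhanced Aion can at 20xUAS. These larvae carry 5xUAS and start level with both controls, so use the ordinary analysis.

1. Calculate the fraction of touches that produce retreat for each larva in each period. Repeated touches to one animal are not independent replicates.
2. Subtract each larva's fraction after blue light from its starting fraction. Blue light opens Aion, so this gives the loss while the channel is open.
3. Compare that loss with the corresponding change in each control genotype. This accounts for habituation and for responses to the light itself.
4. Show the scores after amber light alongside the others. Amber closes Aion, so recovery supports reversible inhibition.
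5. Report the control-adjusted loss with a confidence interval to show its precision, and keep the line. Its normal baseline, clear inhibition and recovery leave no reason to change expression.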